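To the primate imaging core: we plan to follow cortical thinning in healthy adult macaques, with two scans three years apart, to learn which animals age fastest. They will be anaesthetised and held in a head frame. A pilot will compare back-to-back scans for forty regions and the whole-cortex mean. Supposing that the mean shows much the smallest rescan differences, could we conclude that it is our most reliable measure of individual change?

Head movement is the customary objection, but anaesthesia and the frame should largely remove it. Our concern is that a composite would be declared the winner on its error alone. Composites repeat well because fluctuations peculiar to each component wash out. Real changes peculiar to each component wash out by the same arithmetic, and a repeatability test cannot see that loss.

Your pilot would show how much noise the mean sheds, while saying nothing about how much of the difference between animals it keeps. You could then discard regions that separate your animals better. Scans within one session can also share errors, flattering every measure.

In healthy adult humans, the two reductions approximately offset, and change in mean thickness is about as reliable as in a typical region, or slightly more so. We would suspect something similar in macaques, but their anatomy and processing differ, so the balance needs measuring.

Move the pilot rescans a couple of weeks apart, and take E as half the variance of the paired percentage differences. Seek archives of comparable animals with long follow-up, borrowing the human guideline of at least four scans over more than four years, and estimate S as the variance of their adjusted slopes in percent per year. Rank all measures by S/E. Call the mean your best only if it stays on top with estimates from several colonies.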